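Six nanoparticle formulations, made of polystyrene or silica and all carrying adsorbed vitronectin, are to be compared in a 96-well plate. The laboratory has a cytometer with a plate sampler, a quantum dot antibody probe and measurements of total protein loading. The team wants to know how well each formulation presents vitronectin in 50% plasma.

Give every formulation paired probe titrations in buffer and vitronectin-depleted 50% plasma, plus two controls that reorder the additions. The reason follows from the signal.

Lone particles scatter too little, so concentrate each formulation until many share an event and scatter exceeds the probe-only blank. After an hour's agitation at 37 °C, unwashed wells give a background-corrected plateau of

P = N × E × a × q,

where N is particles per event, E is epitopes per particle, a is the accessible fraction and q is signal per bound probe.

Fixing concentration, flow and detector settings within each pair cancels N. The plasma-to-buffer ratio is then the product of the changes in E, a and q.

Plasma exposure, washing and buffer labelling tests E. Buffer labelling, washing and reading in plasma tests q. If both match buffer, and residual free vitronectin is negligible, only a has changed.

Expect a ratio near 0.05–0.2 even then, so a buffer-only plate greatly overstates presentation. That range rests on few adsorbed coatings, so measure each formulation and treat its average as semi-quantitative.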